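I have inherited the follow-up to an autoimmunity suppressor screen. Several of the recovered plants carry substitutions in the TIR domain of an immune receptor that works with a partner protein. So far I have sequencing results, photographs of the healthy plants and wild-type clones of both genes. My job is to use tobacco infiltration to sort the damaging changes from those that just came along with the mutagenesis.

I need two constructs per substitution, because an overexpressed receptor pair can still kill tissue when its TIR domain is defective. First I will find a wild-type TIR fragment that reliably causes death by itself. Then I will express each mutant fragment alone and each full-length mutant with its activated partner, beside wild-type controls, and sample both for blots before collapse. Reproducibly reduced death in either format, with normal protein levels, means impairment. Only variants active in both go on my list of possible passengers. I will check those, and any split results, by crossing.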